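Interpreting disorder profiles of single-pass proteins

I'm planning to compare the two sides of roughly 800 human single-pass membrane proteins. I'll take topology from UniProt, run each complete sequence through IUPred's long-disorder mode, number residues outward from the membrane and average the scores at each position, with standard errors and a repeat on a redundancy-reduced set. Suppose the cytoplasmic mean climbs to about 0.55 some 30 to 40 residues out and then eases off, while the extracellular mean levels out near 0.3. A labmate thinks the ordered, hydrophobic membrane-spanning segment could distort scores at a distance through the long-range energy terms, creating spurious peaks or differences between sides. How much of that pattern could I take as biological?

Your labmate's mechanism exists. IUPred's long mode estimates each residue's interaction energy from the composition of up to 100 residues on either side, then smooths over about 21 residues. A hydrophobic helix therefore makes its neighbours look more ordered. The strongest effect is within about ten residues of the membrane, where smoothing mixes in the helix's own scores. Farther out, it contributes only roughly a tenth to a fifth of a typical neighbourhood, giving a milder depression.

To explain your contrast, that depression would have to be about 0.25 greater outside than inside. Yet the algorithm knows nothing about topology, and the same helix borders both sides. Composition and tail length can make its influence somewhat unequal, but a difference that large is implausible. Nor does a downward pull that persists or weakens with distance readily produce a rise followed by a fall. It can steepen the initial climb and shift the apparent maximum.

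The decline needs a different caution, because the proteins being averaged change with distance. Short tails drop out, leaving longer ones that often contain folded domains such as kinases. This could shape the peak even if few individual proteins have one, and redundancy reduction would not remove it. Plot the number contributing at each position and repeat the profile on a fixed set with tails of at least 100 residues.

I would take the main pattern as biological: cytoplasmic regions near the membrane are substantially more disorder-prone than extracellular ones, consistent with flexible signalling tails inside and folded domains outside. The broad high region around 30 to 40 residues is credible too, while its exact position, the first ten or so residues and the later decline deserve less weight. Rescoring each side without the helix should preserve the gap, although it introduces its own end effects. Report the result as predicted disorder, since 0.55 is an average score and not a measured disordered fraction.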